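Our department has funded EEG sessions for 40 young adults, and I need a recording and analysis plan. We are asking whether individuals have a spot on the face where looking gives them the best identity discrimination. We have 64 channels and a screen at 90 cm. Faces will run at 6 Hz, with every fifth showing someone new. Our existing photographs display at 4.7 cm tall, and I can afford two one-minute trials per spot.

Display the faces about 10.6 cm tall, just over 6.7°. Your current 3° images would weaken the identity response until only about one participant in seven was significant at five spots. Central fixation would not rescue them.

1. Verify the size on screen using height = 2 × distance × tan(angle/2). Amplitude levels off around 6.7–8.5°, so much bigger faces offer little.

2. Test each eye, just below the nasion, the nose and the mouth. If a session allows only one, take the point below the nasion and accept roughly 15% missing significance. Its superiority is uncertain, which your full sessions can help check.

3. Budget for misses. With detection probability p and k conditions, p^k conservatively estimates the share passing throughout. Assuming p = 0.85 and five spots gives about 44%, although nearer two thirds is plausible.

4. Choose harmonics of 1.2 Hz from the group spectrum, excluding multiples of 6 Hz. For each participant and spot, sum spectral segments centered on those harmonics and pool the occipitotemporal electrodes.

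5. Estimate noise from about 20 surrounding bins, dropping those adjacent to the target and the two most extreme. Calculate z = (target amplitude − noise mean)/noise SD, and require z > 1.64.

6. Inspect the 6 Hz response to verify synchronization. It appears even with undersized faces, so it cannot validate your image size.

7. Review detection before preferences. If most participants fail somewhere, set that size aside, because noise near threshold can mimic a favored spot. Longer recordings should help.

8. Subtract the noise mean from each target amplitude. Flag a spot that exceeds the participant's median by 2.5 scaled median absolute deviations, using the usual scale factor of 1.4826.

9. Repeat recordings to confirm flagged spots, and retest apparent weak discriminators at other positions.

Treat these rates as rough guides for young adults whose gaze is not tracked, and pilot your own photographs.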